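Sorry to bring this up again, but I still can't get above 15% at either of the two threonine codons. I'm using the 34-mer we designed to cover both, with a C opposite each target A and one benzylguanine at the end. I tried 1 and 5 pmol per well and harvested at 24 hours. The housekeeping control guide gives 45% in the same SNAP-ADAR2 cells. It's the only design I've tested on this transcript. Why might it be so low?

My best bet is the guide design, since your 45% control shows that the cells and delivery work. One benzylguanine recruits one deaminase, whose reach is limited, so on a 34-mer it may be poorly placed for both sites. Two mismatches can also weaken the duplex. I'd order a separate guide of about 22 nucleotides for each site, copying the control's linker position, target spacing and modification pattern. In particular, keep the three nucleotides opposite each target triplet free of 2'-O-methyl groups, which suppress editing. The two can go in one transfection mix even if they overlap, since short guides appear to edit and then leave.

Sequence context comes next. The A in a threonine codon is followed by C, which is acceptable, but a G immediately before it makes a poor substrate. If that applies, try the hyperactive E488Q variant or SNAP-ADAR1Q, watching for bystander edits.

The region could also be structured, or the transcript could turn over quickly. Check the predicted fold of both target and guide, and shift the guide if either has a strong hairpin.

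Next time, test each short guide alone, both together and the 34-mer at 5 pmol per guide, harvesting at 24 and 48 hours. If singles work, design was the problem. If they fail only together, pair each with your housekeeping guide. A loss there too suggests limiting enzyme or delivery, so titrate the dose, and try sequential delivery only if the loss is specific to the overlapping pair. If all stay low, test the same region in a reporter, where good editing would implicate the native transcript's accessibility or turnover.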